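A change meant to abolish an activity often only reduces it, and what survives may have a large effect.

A splice-site mutation, for instance, disrupts the processing of a gene's message but spares its coding sequence. Protein reported missing in one cell type can turn up in another, possibly because some messages are still assembled usefully.

Likewise, bacteria lacking an enzyme that supplies a surface sugar can remain almost fully responsive, in a potassium leakage test, to an antibacterial protein requiring that sugar. A few remaining receptors possibly suffice.

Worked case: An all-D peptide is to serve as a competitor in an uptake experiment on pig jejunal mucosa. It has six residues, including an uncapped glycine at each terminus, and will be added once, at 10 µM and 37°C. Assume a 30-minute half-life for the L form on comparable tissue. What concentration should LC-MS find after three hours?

Answering "nearly 10 µM" equates modified with inert, overlooking whatever activity is left. D-substitution corresponds to the mutations, and continued cleavage to the surviving protein or receptor. The competitor's concentration would be overestimated, so weak competition might be mistaken for weak affinity.

Because glycine is achiral, the termini are unchanged, and brush-border enzymes can remove them even beside D-residues. Limited evidence suggests only a doubling of half-life. The fraction remaining is then 2^(−180/60), giving about 1.3 µM. Halving and doubling that half-life gives a planning range of 0.16 to 3.5 µM.

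Not all laboratories find the same, so confirm the estimate with a pilot time course. Measure both singly trimmed products and the doubly trimmed one, since substitution can change which predominates.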